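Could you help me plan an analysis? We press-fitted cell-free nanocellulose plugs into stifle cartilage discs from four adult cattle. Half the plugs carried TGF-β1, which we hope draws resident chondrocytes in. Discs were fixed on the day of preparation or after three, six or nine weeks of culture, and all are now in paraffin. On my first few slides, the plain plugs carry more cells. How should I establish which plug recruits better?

Score the cartilage surface and the plug in every section. Cultured cartilage gradually sheds its surface, apparently freeing chondrocytes, so deteriorating controls can win on counts alone.

1. Cut vertical sections through the articular surface and code the slides. Day-zero discs show preparation damage.
2. Grade the whole surface: 0 for smooth, 1 for loss of the thin lamina splendens, 2 for moderate superficial erosion, 3 for complete surface loss. Strong proteoglycan staining does not exclude delamination.
3. Count cells on the plug, recording interior cells and outgrowth on the cartilage separately.
4. Summarize each disc once, and plot erosion and counts by treatment and week.
5. Compare counts at similar grades and times, and report the unadjusted comparison too. If grades barely overlap, attraction and release cannot be separated.

Fewer cells beside smoother cartilage suggests protection and leaves attraction possible. More cells without more erosion better supports recruitment, though proliferation could contribute.

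The link is only an association, labs report mixed results, and grade matching is unvalidated, so check whether counts follow erosion across your four animals.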